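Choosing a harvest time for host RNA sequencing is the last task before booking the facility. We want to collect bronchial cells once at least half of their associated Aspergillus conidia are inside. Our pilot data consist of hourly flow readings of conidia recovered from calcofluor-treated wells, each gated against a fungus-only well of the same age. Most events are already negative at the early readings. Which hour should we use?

1. Set the pilot percentages aside. Conidia outside epithelial cells can stain far less than fungus-only controls, so you might sequence cells that have engulfed almost nothing.
2. Rerun the series with prelabeled conidia, fixing each sample and adding fluorescent wheat germ agglutinin to mark cell boundaries.
3. Take top-to-bottom confocal stacks and inspect cross-sections, which distinguish completely enclosed conidia from attached ones.
4. Choose the hour using enclosed / (enclosed + attached), since this reflects entry. If it never reaches half, revise the sequencing design.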